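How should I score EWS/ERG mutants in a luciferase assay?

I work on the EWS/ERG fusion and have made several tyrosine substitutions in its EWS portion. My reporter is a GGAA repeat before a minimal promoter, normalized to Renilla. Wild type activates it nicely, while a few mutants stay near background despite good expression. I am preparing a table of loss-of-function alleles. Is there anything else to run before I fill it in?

Yes, run all your mutants on a native promoter containing the same repeat, such as about 1.6 kb of NR0B1, alongside your current reporter. With EWS/FLI, a mutant can be almost silent on the isolated repeat, fully active on the native promoter and partly active at endogenous genes. Whether EWS/ERG does this is unknown, so check directly. Compare each mutant with wild type and an EWS-domain deletion separately on each reporter. List those passing only one as context-dependent, and confirm even the double negatives by depletion and rescue across many targets.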